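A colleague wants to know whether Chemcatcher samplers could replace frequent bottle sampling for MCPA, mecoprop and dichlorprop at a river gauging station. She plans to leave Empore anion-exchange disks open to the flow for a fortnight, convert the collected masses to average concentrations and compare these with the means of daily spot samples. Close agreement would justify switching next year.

Cover the disks with 0.2 µm polyethersulphone membranes, which introduce no noticeable uptake lag. Uncovered disks can equilibrate earlier and scatter more, muddying her comparison. They can also weaken after around a week in river water, though that rests on laboratory anecdote. Any bare disks would need a local durability check, with one-to-four-day screening as a tentative first use.

Even covered, mecoprop and dichlorprop may stay near linear uptake for just ten days or so. She should deploy covered samplers weekly and average the spot samples over matching dates.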